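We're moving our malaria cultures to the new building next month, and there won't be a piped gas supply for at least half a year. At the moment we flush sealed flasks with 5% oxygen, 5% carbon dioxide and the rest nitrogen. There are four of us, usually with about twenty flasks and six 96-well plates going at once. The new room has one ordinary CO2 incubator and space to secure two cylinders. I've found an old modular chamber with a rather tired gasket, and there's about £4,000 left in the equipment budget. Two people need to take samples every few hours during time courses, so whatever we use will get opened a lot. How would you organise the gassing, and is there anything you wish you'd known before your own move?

I'd keep your premix, using sealed flasks and modular chambers for plates.

1. Secure one working cylinder and one spare, with a two-stage regulator. Run the incubator at 37°C without CO2, provided nobody else needs it.
2. Flush flasks through a 0.2 µm filter for 30 to 60 seconds.
3. Replace the gasket and buy two more chambers, reserving one for time courses. Add a dish of water and flush at about 20 litres per minute for four minutes after every opening.
4. Give each time point its own small flask where possible, so sampling disturbs nothing else.

A tri-gas incubator would stretch your budget and recover slowly with frequent opening, while candle jars make a cheap backup. Before moving, freeze ring-stage stocks and leak-test the chambers overnight.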